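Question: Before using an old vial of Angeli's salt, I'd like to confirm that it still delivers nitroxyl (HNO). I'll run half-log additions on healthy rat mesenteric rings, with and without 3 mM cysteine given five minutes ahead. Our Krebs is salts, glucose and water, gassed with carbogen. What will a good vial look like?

Best answer: You're judging a reagent by whether something cancels its effect. Any test like that also depends on the solution allowing the cancellation, so bad conditions can imitate bad material. Your solution leaves trace copper free, which probably oxidises HNO to nitric oxide, a dilator that cysteine won't stop. You might discard a sound vial.

Even good Angeli's salt can give overlapping curves in healthy mesenteric arteries without a chelator, despite that dose and short wait. Success with diabetic vessels in the same Krebs is no reassurance.

EDTA brings the inhibition back. Use about 26 µM from the outset, and test a fresh lot alongside to confirm that the assay works. A good vial should then show a rightward shift or a lower maximum with cysteine. Either supports HNO delivery, short of proof, and relaxation may still exceed 90%.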